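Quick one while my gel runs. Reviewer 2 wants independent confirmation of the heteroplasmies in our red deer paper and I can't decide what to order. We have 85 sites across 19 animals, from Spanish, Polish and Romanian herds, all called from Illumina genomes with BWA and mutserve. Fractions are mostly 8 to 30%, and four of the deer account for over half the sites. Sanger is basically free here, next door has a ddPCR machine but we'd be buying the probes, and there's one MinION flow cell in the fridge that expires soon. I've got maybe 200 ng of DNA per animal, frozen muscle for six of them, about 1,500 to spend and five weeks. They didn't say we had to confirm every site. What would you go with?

I'd use the MinION on long-range PCR products, so order primers, a long-range polymerase and the native barcoding reagents. The reviewer's likely worry is NUMTs, which long amplicons largely avoid, and long reads also show whether minor alleles share a molecule. Run the flow cell check today, and borrow reagents if you can, since they'll be your main cost.

Before ordering, look at those four deer in the Illumina data. Over ten sites each is suspicious. Similar fractions at alleles matching another deer's haplotype suggest contamination, especially with excess nuclear heterozygosity, while clustered sites that recur between animals suggest NUMTs. A contaminated extract will confirm on any platform, so re-extract from muscle wherever you have it.

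Check their haplogroups too. Your herds may span the western and eastern red deer lineages, and mapping to another lineage's mitogenome can create false mixed sites, even above 15%. If any deer belong to a different lineage from your reference, map all 19 to a mitogenome from each lineage separately, with identical settings. Fewer calls for each group on its own reference points to mapping bias. In that case, report and validate the lineage-matched calls, and tell the reviewer why the list changed.

Design two overlapping amplicons of about 9 kb, with primers clear of known variants. Use 10 to 20 ng per reaction and 25 to 30 cycles, trying muscle DNA first. All 19 animals fit in a 24-barcode kit, leaving five barcodes for fresh extracts, with priority for any of the suspicious four. Aim for at least 1,000x, use super-accuracy basecalling and keep near full-length reads. Animals lacking a given variant provide its background error rate. Substitutions at 8 to 30% should generally be clear, but don't trust homopolymer indels. Allow two weeks for delivery and PCR and one for sequencing and analysis, leaving two spare.

If the flow cell is dead, Sanger sequence the long products in both directions for sites above about 15 to 20%, bearing in mind that a clean trace can't exclude lower fractions. I'd keep ddPCR for two or three low-fraction sites that the paper depends on, or for degraded DNA, because each needs its own assay and short amplicons can still pick up NUMTs.

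In the response, plot the new fractions against the Illumina ones and report every site tested, including failures.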